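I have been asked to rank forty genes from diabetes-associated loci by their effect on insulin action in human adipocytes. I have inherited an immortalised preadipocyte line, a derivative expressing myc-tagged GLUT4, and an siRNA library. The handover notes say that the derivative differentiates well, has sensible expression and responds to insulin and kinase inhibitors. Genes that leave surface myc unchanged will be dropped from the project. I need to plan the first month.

Dropping genes makes false negatives my costliest error. The handover checks don't tell me whether the tagged transporter notices gene depletion, and a reporter can pass them all while missing real effects. I only know of direct evidence from one mouse line, so I need to find out for these cells.

My first choice is to measure native GLUT4 in the original line. LM052 is the better antibody to try in human adipocytes, and I'll check that GLUT4 siRNA reduces its staining.

If throughput forces me to use myc, I'll first put about ten known regulators through both lines, with matched depletion, at zero, submaximal and maximal insulin. I'll stain surface transferrin receptor alongside. Each value gets divided by its non-targeting control, and I'll regress the derivative's responses on the original's.

I need a GLUT4 slope near one and scatter within replicate noise. If only the receptor agrees, I'll abandon the reporter. If neither does, I'll look at transfection and noise. Either way, no strong candidate gets dropped on myc staining alone.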